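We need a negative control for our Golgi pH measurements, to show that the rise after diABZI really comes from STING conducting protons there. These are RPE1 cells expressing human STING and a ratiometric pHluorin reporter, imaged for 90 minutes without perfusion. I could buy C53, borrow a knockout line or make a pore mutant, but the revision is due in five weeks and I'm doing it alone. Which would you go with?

I'd buy C53, and add it once STING reaches the Golgi. It blocks proton flux through human STING while allowing activation, and you can use your existing reporter cells. A knockout only shows that STING is required, and building and validating a pore mutant alone in five weeks is too tight.

Given before or with diABZI, C53 can trap STING in pre-Golgi puncta, which would also flatten the trace. This may not hold in RPE1, so stain STING and GM130 at 0, 30, 60 and 90 minutes with diABZI alone and with both drugs.

Run vehicle, diABZI, C53 alone and diABZI followed by C53, starting with 10 µM C53 and your usual diABZI dose. Record a ten-minute baseline. Without perfusion, just pipette in diABZI as a warm 5× solution, then C53 or matched DMSO at the Golgi peak, probably around 60 minutes. Aim for three independent days, and calibrate with nigericin and monensin in high-potassium buffers to show that the reporter still responds with C53 present.

The key supporting check is that STING's Golgi localisation is unchanged by delayed C53. Confirm phosphorylation too, though trapped STING is also phosphorylated. If both are intact and the rise stops or reverses relative to DMSO, you have good pharmacological evidence for conduction through STING. If the block is partial, titrate C53 from 5 to 20 µM.

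Ask for the knockout now as a backup, though it will probably need the reporter introduced. I'd only make the mutant if a reviewer explicitly requested it, in which case transient expression in that knockout, alongside wild type, is the quickest route.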